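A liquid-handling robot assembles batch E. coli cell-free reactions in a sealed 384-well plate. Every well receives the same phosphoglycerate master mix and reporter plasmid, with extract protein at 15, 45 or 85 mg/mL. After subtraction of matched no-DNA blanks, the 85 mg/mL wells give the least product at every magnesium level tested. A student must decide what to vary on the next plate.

Question 1. What probably limits the densest wells?

Answer: Their NTP level is too low. The optimum rises with extract concentration, and magnesium alone cannot compensate.

Question 2. What should the robot dispense next?

Answer: It should add NTPs separately, at one, two and three times the usual level for each extract loading, going higher if yield keeps rising. Retune magnesium afterward. Much of the lost yield should return.

Question 3. Why not simply enrich the master mix?

Answer: High NTP levels inhibit dilute extract, so each loading needs its own dose.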